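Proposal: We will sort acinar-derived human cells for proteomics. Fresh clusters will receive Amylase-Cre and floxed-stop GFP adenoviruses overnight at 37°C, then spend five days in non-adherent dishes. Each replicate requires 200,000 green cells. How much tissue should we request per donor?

Review: Your estimate hangs on a long incubation during which the starting material is assumed to stand still. Unless something arrests it, such material steadily gives way to later forms. In plasma thiol analysis, for instance, one labelled product keeps accumulating for hours after the acid step that seems to end the reaction.

Here, warm acinar cells are becoming duct-like, and the promoter driving Cre fades during delivery. You would be budgeting scarce tissue around a needlessly poor yield.

Cold holds these cells in their differentiated state, and adenovirus still transduces them. Give each virus at a multiplicity of 100 overnight at 4°C, wash, and then culture at 37°C. At nearly 30% labelling, each replicate needs about 700,000 cells at harvest, plus an allowance for culture and sorting losses. Confirm that efficiency in suspension before fixing the request.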